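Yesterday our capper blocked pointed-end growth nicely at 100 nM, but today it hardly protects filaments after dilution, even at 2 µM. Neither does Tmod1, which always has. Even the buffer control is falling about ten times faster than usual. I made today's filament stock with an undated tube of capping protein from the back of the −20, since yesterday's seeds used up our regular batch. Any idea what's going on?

That undated capping protein is probably dead, leaving your barbed ends free. They lose subunits much faster than pointed ends, which explains both the tenfold faster control and why neither pointed-end capper protects. Your own protein is probably fine.

Remake the stock with capping protein you trust, borrowed if necessary, at your usual ratio. Gelsolin also works well: use about one per 200 actins and polymerize with 0.2 mM calcium and no EGTA. Run just buffer and Tmod1 first. If the slow decay and protection return, go ahead with your titration, using controls from that same stock.

To confirm the cause, compare today's stock with filaments made without any capper. Similar decays mean the old tube is doing little. If good capping protein doesn't restore the slow rate, make fresh dilution buffer and check for shearing, which creates uncapped ends. Transfer gently with a cut tip, and include a few nanomolar capping protein in the dilution buffer to cover any breaks.

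Leave today's curves out of your analysis, and retire the old tube before someone else finds it.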